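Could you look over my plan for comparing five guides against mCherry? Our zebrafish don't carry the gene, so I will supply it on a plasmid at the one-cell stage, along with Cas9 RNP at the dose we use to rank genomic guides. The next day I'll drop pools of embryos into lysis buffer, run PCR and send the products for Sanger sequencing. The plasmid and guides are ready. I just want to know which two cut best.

Purify nuclei before extracting DNA, and double your RNP to about 3 fmol. Injected plasmid seems to sit largely unedited in the cytoplasm, so lysing entire embryos can make good mCherry guides look dead.

At 24 hours, homogenize dechorionated embryos on ice and spin at 10,000 × g. Resuspend the pellet and spin it through 1 M sucrose at 5,000 × g, twice. Each spin takes 8 minutes at 4°C. Amplify from the final pellet's DNA. Support for this is thin, so sequence plasmid from the first supernatant too, to check for enrichment.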